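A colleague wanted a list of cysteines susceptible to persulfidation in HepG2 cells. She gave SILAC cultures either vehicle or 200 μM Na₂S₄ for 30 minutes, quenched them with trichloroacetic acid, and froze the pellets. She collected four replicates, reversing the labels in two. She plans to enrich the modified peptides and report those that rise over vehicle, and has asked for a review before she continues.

Her design is sound, and she should continue. Short exposures are a concern when the donor is NaSH or Na₂S. Sulfide cannot directly modify reduced thiols, and a pulse may leave nearly all sites unchanged, so those salts need a pilot beside a polysulfide control. She used Na₂S₄, which is that polysulfide and the preferred treatment for mapping susceptible sites. No additional donor arm is needed.

The remaining work is routine.

1. Label the pellets with iodoacetyl-biotin under denaturing conditions, combine each heavy and light pair, and digest. Set aside some unenriched digest.
2. Bind the rest to streptavidin. Release the disulfide-linked persulfide peptides with TCEP, leaving ordinary thiol peptides on the beads, and alkylate with iodoacetamide.
3. Analyze the eluate and input by mass spectrometry. Remove eluted peptides that lack cysteine, which can make up more than 40% of the list.
4. Express all ratios as treated over vehicle, then divide by the median ratio of the input's non-cysteine peptides. Most enriched peptides are likely to rise, so using the eluate's own median would cancel the effect.
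5. Count peptides retained on the beads that carry both labels, as a check on disulfide-linked false positives. About 1-2% is expected.
6. Keep peptides quantified in at least three replicates. Report those up at least 1.3-fold with p ≤ 0.05 by a one-sample t-test on log ratios. If only a few pass, treat them as possible noise unless they survive multiple-testing correction.

Donor responses are not uniform between laboratories, and site-level expectations rest on limited evidence, so she should look at her own distribution for the expected upward shift. Its absence would send her back to the reagents, enrichment, and normalization. Otherwise, she can report the list as polysulfide-susceptible sites in HepG2 cells, noting that scarce proteins are underrepresented.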